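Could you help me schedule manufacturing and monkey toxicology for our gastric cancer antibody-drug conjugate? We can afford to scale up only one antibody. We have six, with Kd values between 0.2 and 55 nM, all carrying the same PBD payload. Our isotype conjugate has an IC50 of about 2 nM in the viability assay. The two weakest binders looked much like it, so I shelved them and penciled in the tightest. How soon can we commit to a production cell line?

Bring back the two shelved candidates, and commit only after a reduced-dose xenograft comparison. Even a lenient requirement to beat isotype in culture can remove the antibody most worth manufacturing.

Potent conjugates kill cultured cells nonspecifically, probably through pinocytosis or free payload. Estimate target occupancy as C/(C + Kd), with C set to the isotype IC50. Ignoring avidity, your weakest binder gives 2/(2 + 55), or under 4%, so its negative result says little. In animals it could be your best, because tight binders tend to be trapped near vessels and cleared faster through their target.

Put these steps ahead of scale-up.

1. Test all six for internalization and for specific cell binding after conjugation, titrating well above Kd. Drop only those that fail or have poor conjugate quality.
2. Use viability curves, with isotype and antigen-negative controls, to describe payload sensitivity and background killing. If mice are limited, keep a spread of affinities and epitopes.
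3. Compare the candidates in xenografts at equimolar doses and matched drug loading. Include the isotype conjugate to establish target dependence.
4. Lower the dose about threefold at a time until they separate, since high doses can make all look excellent. Reserve six to seven weeks to see regrowth.
5. Stain satellite tumors for human IgG at 24–72 hours to check penetration. Measure circulating antibody for at least three weeks, because first-week exposure can look identical.
6. Choose on durable low-dose control and tolerability.

Leave room in the schedule for a payload change, since a conjugate that wins in mice can still be too toxic in monkeys. The evidence favoring moderate binders is narrow and identifies no optimal Kd. It may not apply if your antigen is sparse or your payload lacks bystander activity, so let your own comparison name the antibody.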